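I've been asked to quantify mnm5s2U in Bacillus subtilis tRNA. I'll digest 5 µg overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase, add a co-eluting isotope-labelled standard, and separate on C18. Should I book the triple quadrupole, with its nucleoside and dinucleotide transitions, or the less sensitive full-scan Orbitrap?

Most people would worry about ion suppression, but the labelled standard corrects for that. What bothers me is leaving an unusual molecule with active catalysts and assuming that they do only one job. Side reactions can move material into forms that nobody counts. Protein made in reticulocyte lysate, for instance, can pick up phosphates from the lysate's enzymes, so less of it proves degradable in a later assay.

My catalysts are the digestion enzymes, and any diversion would make this tRNA look undermodified. Their known quirk is that extensive digestion can release some mnm5s2U as an unidentified product 154 Da heavier, apparently while cleaving the resistant dinucleotide. Neither a vanishing dinucleotide nor good spike recovery excludes it. The evidence is from one laboratory, so for my samples it's a suspicion.

I'll book the Orbitrap and search the whole run for m/z 304.096, 610.121 and 458.1 ± 0.2, checking candidates by base fragments and an enzyme-only blank. If the extra forms are substantial and I can't calibrate them, I'll report the free nucleoside as a lower bound.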